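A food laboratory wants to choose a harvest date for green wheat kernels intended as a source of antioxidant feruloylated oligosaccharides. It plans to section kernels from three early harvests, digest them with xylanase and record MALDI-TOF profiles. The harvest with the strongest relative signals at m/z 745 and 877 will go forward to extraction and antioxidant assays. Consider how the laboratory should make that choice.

Question 1. Why could the planned profiles select the wrong harvest?

Immature wheat can release abundant acetylated oligomers, recognisable as ladders with 42 Da spacing. Those at 743 and 875 have M+2 isotopes at the two masses being scored. The winner might thus be the most acetylated sample, which says nothing about its ferulate. For at least one cultivar at around 245 degree-days, the peaks attributed to feruloylated oligomers cannot be told apart after xylanase alone, but are seen when acetylxylan esterase is included.

Question 2. What procedure should replace the original one?

Take adjacent 60 µm sections from each harvest. Give one GH11 endoxylanase at 4.6 U/mL, and give the other the same enzyme plus Orpinomyces CE6 esterase. Desalt the enzymes, spray at 0.3 µL/mm², and incubate at 40 °C for 3 h in water-saturated air. Find the esterase dose by stepping it up until no ladders remain, then compare whole-section average spectra. Expect small target peaks, below roughly 1% of the nonferuloylated signal.

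Accept the dose if 745 and 877 still stand above noise. If they are lost along with the ladders, leave them unscored and use mature grain to test whether the esterase cleaves off ferulate. Retain the xylanase-only spectra, since only they preserve acetylation. Make this comparison even with an instrument that separates the isotopes, because the esterase could be contributing new target ions.

Question 3. How should the profiles guide the antioxidant work?

They identify candidates by mass, and describe what the two enzymes release together. They do not measure antioxidant activity or total ferulate, and a xylanase-only extract need not contain the same oligomers. The laboratory should advance the harvest with the strongest reproducible relative signals after the ladders are removed, and prepare its assay extract with both enzymes.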